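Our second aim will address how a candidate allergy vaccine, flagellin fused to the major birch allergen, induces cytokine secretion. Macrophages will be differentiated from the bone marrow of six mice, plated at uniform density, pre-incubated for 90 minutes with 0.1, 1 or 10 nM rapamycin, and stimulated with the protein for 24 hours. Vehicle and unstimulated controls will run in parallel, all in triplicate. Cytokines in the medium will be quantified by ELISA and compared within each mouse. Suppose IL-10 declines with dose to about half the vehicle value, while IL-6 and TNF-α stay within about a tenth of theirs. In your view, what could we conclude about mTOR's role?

My first question is whether less IL-10 could simply mean fewer living macrophages. To halve the output that way, rapamycin would have to remove something like half the cells early in the stimulation, and IL-6 and TNF-α in the same supernatants should fall too. They stay within a tenth of vehicle. Rapamycin at 0.1 to 10 nM is also generally well tolerated by differentiated macrophages, so neither cell death nor a general shutdown of protein synthesis fits.

Could those steady cytokines be misleading me? IL-10 normally restrains IL-6 and TNF-α, so losing it might raise their output per cell and conceal some cell loss. TNF-α also accumulates early and could miss late toxicity. But IL-6 keeps accumulating for longer, and compensation would have to cancel substantial cell loss almost exactly, for both cytokines, across a hundredfold dose range. I find that much less likely than a selective effect on IL-10.

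Next I consider how confidently I can assign the effect to the drug's target. Low nanomolar rapamycin, acting with FKBP12, is highly selective for mTORC1, and a graded response over this range fits that action. Prolonged exposure can also impair mTORC2 assembly in some cells, but that would only affect which complex gets the credit, leaving the involvement of mTOR intact. Rapamycin also inhibits some mTORC1 outputs incompletely, so I wouldn't assume that the remaining half of the IL-10 is independent of mTOR.

Provided the protein clearly induces these cytokines above the unstimulated controls, I would conclude that rapamycin-sensitive mTOR signalling, most likely through mTORC1, is needed for the full IL-10 response to the fusion protein. It is largely dispensable for IL-6 and TNF-α secretion measured at 24 hours. In these macrophages, mTOR therefore selectively supports the anti-inflammatory part of the measured response.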